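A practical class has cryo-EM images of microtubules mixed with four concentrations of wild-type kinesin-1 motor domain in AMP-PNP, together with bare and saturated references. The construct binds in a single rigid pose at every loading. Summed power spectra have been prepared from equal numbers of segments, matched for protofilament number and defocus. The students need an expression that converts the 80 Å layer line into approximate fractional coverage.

The line arises because heads on sites 80 Å apart scatter in phase. Amplitude grows with occupancy f, while root-mean-square axial displacement σ damps it, giving approximately

I ∝ f² × exp(−4π²σ²/80²).

When a mutation or nucleotide lets heads wobble, σ grows and mimics lost binding, so coverage must come from real-space density. This construct holds one rigid pose throughout, so the exponential cancels between samples. Neglecting tubulin's own small contribution leaves

f ≈ √(I/I_saturated).

The class can use the line as planned, treating values near the bare reference as unreliable.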